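Dear colleague,

Whenever you divide by a reference, you trust it to behave, and if it responds to your experiment in its own way, you can get a false effect.

Analysts who detect chlorine through its reaction with lead-containing ions may normalise to those ions. Phosphorus in a sample depletes them more than it weakens the chlorine signal, probably because the resulting lead phosphate ions still react. The corrected chlorine value comes out too high.

Cell biologists divide the phosphorylated form of the enzyme AKT by total AKT. Long exposure to certain inhibitors lowers the total, for reasons unknown, and so inflates the ratio. In both cases, you see the trouble by examining the numerator and denominator separately.

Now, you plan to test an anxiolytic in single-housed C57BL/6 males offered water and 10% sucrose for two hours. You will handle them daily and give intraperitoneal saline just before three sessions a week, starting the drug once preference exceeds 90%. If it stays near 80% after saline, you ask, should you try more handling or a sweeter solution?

You too have a quotient whose lower half may be responding, which would move it without any change in what you care about. Total fluid is your equivalent of the lead ions or total AKT, except that it rises. An unfamiliar injection prompts extra water drinking, probably through stress, with little effect on sucrose. Preference reads low, and you could spend weeks repairing an appetite for sugar that was never impaired.

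Plot the two volumes first. If water is high and sucrose steady, change the injection schedule. The response occurs in well-handled mice and can survive injections on alternate days, but fades over several daily ones. Give saline before a session every day until the drug day, retain a saline group then, and proceed only when water after injection is as low as in uninjected sessions.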